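A cell-specific promoter is meant to restore a gene in one cell, showing where it acts. In nematodes, the supposedly excretory promoter pgp-12 also operates in other embryonic tissues, so rescue at hatching may be credited to the wrong cell. Exclusivity at one stage guarantees nothing about another.

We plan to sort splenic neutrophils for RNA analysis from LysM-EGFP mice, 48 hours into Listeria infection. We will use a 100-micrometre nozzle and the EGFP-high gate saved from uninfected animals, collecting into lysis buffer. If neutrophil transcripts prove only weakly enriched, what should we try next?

The sort trusts one promoter in an unchecked state, although promoter activity shifts as cells mature or become activated. Infection is to this gate what the embryo is to the worm promoter. In established splenic infection, neutrophils and inflammatory monocytes are similarly bright, so monocyte RNA can be attributed to neutrophils, and tightening the gate is unlikely to help. The worm calls for a cleaner promoter, but here antibodies suffice.

Use brightness for identity only under conditions verified with independent markers.

1. Stain infected and uninfected spleens for CD11b, Ly6G and Ly6C, and acquire them at identical settings.
2. Among CD11b-positive cells, define neutrophils as Ly6G-positive and Ly6C-intermediate, and monocytes as Ly6G-negative and Ly6C-high.
3. Overlay their EGFP histograms, expecting separation in controls and extensive overlap after infection.
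4. Repeat the sort using the surface gates.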